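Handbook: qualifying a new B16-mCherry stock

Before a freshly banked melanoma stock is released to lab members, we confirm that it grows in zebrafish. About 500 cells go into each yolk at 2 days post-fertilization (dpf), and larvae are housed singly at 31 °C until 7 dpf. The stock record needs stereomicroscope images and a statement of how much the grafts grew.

1. **Add a perivitelline group from the same suspension, also at 31 °C.** Healthy cells can grow, stagnate, or regress in yolk, so that site alone cannot disqualify a stock.
2. **Photograph at injection and each day afterward, recording larval age.** B16 can gain roughly 70% by 5 dpf and drop steeply by 6 dpf. Judging only at 7 dpf could waste good cells. This pattern is not universal across labs, so confirm it in our fish.
3. **Total area × mean fluorescence over all tumor sites.** This includes cells that have migrated. Check that the total scales with injected cell number.
4. **Enter peak/baseline and last/peak when the curve turns downward after rising.** These distinguish expansion from persistence. Keep that peak day for subsequent runs. For other shapes, enter last/baseline.
5. **Follow a drop with dexamethasone and vehicle groups, using a tolerated dose.** Protection points toward host rejection, although the drug acts too broadly to prove it. Without protection, examine drug activity, fish health, and mCherry loss before blaming the stock.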